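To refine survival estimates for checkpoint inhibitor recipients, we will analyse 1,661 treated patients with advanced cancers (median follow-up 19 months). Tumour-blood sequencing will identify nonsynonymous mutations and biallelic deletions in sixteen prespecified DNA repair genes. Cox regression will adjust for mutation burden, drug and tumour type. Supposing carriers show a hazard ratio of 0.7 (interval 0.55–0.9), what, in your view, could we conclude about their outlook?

Classifying patients as repair-gene carriers comes from hereditary cancer genetics, where the variants are usually known to disable the gene. Nonsynonymous changes in advanced tumours often lack that property, since many are passengers or affect only one allele. This limits claims about repair deficiency, but carrier status remains a measurable marker, and matched blood largely removes germline and blood-derived variants. Harmless variants would generally dilute a true effect.

Passengers also accumulate in heavily mutated tumours, which tend to respond better to checkpoint inhibitors. Adjustment for burden and tumour type addresses this directly. Some residual confounding is possible, particularly if burden is merely split into high and low, but it would need to be substantial to explain the whole association.

Cox regression itself was built for censored survival data with enough events. This cohort fits: 1,661 patients with advanced cancer followed for a median of 19 months should yield several hundred deaths, although few will inform long-term survival.

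Among checkpoint inhibitor recipients, carriers would therefore have a better outlook, with about a 30% lower hazard of death (interval 10–45%) over the observed follow-up at comparable burden, drug and tumour type. This is a prognostic association. Showing greater benefit from the drugs themselves would require a comparison group treated otherwise.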